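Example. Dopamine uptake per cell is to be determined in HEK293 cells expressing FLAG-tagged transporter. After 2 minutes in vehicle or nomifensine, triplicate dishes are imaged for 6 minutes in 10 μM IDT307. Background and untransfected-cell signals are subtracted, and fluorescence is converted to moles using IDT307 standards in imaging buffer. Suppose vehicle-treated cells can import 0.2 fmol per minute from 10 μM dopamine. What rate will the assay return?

Let's trace what turns into our number. The cells import IDT307, we measure its light, and we divide by the light per mole of a standard. The subtractions and nomifensine establish that the signal depends on the transporter. To get 0.2 fmol per minute, we also need the dye to be equally bright in cells and buffer, and to be transported as fast as dopamine.

Take brightness first. IDT307 has two rings that twist relative to each other, and in water that motion dissipates the excitation with very little emission. Inside cells, binding to biomolecules restricts the twisting and the dye lights up, especially in mitochondria and nucleoli. This is why we can image without washing away the 10 µM bath. Our standards therefore contain the nearly dark form, while our cells contain the bright form. Even a twofold difference would spoil an absolute rate, and here the difference is plausibly tens of times or more. Each imported molecule gets counted as many, and background subtraction cannot correct that multiplication.

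Now take the substrate. IDT307 has its own affinity and turnover at DAT, so equal concentrations needn't give equal fluxes. Slower transport could offset some of the brightness error, but we have no reason to expect cancellation. Even a perfect calibration would give us moles of IDT307, since no dopamine is present.

So the assay will most likely return an apparent rate well above 0.2 fmol per cell per minute, plausibly by an order of magnitude or more, although the exact figure can't be calculated from these facts. We can use the nomifensine-sensitive slope as a relative measure of transporter activity. For dopamine uptake per cell, we should measure initial uptake of 10 µM dopamine by radiolabel or HPLC, subtract the nomifensine value and divide by the number of expressing cells.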